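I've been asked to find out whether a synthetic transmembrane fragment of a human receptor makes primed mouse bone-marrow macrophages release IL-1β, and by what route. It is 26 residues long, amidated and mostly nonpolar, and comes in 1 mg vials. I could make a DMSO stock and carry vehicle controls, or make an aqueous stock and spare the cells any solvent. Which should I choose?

Something built to sit in a membrane is being asked to disperse in water. Such molecules tend to stick together, which reduces the free concentration and creates objects that a phagocyte can ingest and react to.

My fragment could thus look feeble at low doses, then seem to be an NLRP3 agonist at high ones merely because the macrophages are eating it.

That can happen with synthetic candidalysin: water leaves microparticles, activity is understated, and the NLRP3 dependence is probably their doing. Dissolving it in neat DMSO and working near or below 1 µM is the recommended answer. Not every lab agrees, and my peptide and cells are different, so this is only a suspicion to test.

I'll choose DMSO, added directly to the powder to give 1 mM. I'll confirm that the cells tolerate 1%, match the controls, and find my own dose across 0.1–10 µM using IL-1β and LDH. Since the fragment could still precipitate in medium, I'll examine every working dilution at 200× beside vehicle, and run pathway inhibitors only at doses free of microparticles.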